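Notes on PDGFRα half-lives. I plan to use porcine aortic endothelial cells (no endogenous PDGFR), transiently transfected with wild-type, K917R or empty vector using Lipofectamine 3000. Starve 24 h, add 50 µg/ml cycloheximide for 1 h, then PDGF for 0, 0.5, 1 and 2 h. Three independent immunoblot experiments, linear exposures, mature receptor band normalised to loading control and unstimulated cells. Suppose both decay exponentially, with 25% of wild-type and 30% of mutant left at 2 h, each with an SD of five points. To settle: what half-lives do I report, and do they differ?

For exponential decay, the half-life is 2 h × ln 2 divided by −ln(fraction remaining). This gives 60 min for wild type and about 69 min for K917R. One SD either side of the 2 h values corresponds to roughly 52 to 69 min and 60 to 79 min, so the obvious reading is that they decay at similar rates.

Could low transfection efficiency be hiding a larger difference? That would require untransfected cells to contribute receptor signal, and these cells have no endogenous PDGFR, which the empty-vector lane will check. The whole band comes from transfected cells. Fewer of them would make it fainter, but each construct is normalised to its own unstimulated sample, so the transfected fraction cancels. With bands measurable in the linear range, efficiency does not change the half-lives.

The five-point gap at 2 h has a standard error of about 4.1 points with three experiments per construct. An unpaired comparison gives t ≈ 1.2 and p ≈ 0.3, with a 95% interval of roughly −6 to +16 points. For the final figure, I will fit all four time points within each experiment and compare the rate constants.

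The obvious reading holds. I will report half-lives after PDGF addition of about 1.0 h for wild type and 1.15 h for K917R, with no detectable difference at this precision.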